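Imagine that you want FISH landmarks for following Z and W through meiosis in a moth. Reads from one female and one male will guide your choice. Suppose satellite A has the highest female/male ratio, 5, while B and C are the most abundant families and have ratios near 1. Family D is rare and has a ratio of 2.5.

**1. Must A lie on W, and can B and C be dismissed?**

No to both. The sequenced female could simply carry a larger autosomal array of A. B or C could occupy different sites on Z and W, or have a W cluster masked by autosomal copies, because the ratio compares only genome totals. These things happen, though each is documented mostly by one family in a single frog species.

**2. What should you hybridize first?**

Map A, B and C in several moths of each sex, including the sequenced individuals, to expose autosomal variation. Look for a repeatable Z–W difference in signal position or intensity. B and C might prove dispersed, but their ratios cannot tell you that.

**3. Where does D fit in?**

Keep it, since rare families with ratios of at least 2 provide W-exclusive probes in a fish, but try abundant biased families in each direction first. If A alone works, move on to those. If B or C works, or A is autosomal, set aside a sizable share of probes for abundant families irrespective of bias.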